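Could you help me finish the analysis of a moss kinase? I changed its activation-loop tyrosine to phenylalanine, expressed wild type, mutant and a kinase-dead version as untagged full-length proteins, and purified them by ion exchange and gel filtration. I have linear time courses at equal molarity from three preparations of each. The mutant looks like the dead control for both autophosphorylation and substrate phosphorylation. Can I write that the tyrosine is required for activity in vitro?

Yes, your design supports that statement. I would hesitate if the result came from a single kind of fusion protein, because a partner such as GST or MBP can affect a mutant differently from wild type and so change the verdict. Your proteins never carried a tag, so there is no reason to build fusions for comparison.

Proceed with the standard analysis.

1. Fit a slope to each time course, treating autophosphorylation and substrate phosphorylation separately.
2. Subtract the kinase-dead slope from the mutant and wild-type slopes, then express the corrected mutant value as a fraction of the corrected wild-type value.
3. Plot the fraction for each independent preparation, with the mean and its uncertainty. If the mutant cannot be distinguished from background, give the detection limit.
4. Include your gel filtration traces so readers can judge whether the proteins behaved similarly.

Write that the tyrosine is required under your assay conditions, and name the substitution. Saying that it must be phosphorylated would be a further claim, for which you would first need to detect that modification directly.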